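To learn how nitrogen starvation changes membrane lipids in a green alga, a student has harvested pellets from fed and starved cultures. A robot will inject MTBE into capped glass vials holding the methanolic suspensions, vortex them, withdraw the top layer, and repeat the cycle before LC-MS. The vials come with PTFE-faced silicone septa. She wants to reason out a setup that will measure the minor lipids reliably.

Whatever MTBE wets and dissolves travels with the algal lipids, so trace what it wets. Initially that is glass and PTFE. After repeated needle entries, the PTFE face is broken, and vortexing rinses the silicone too. The extract therefore gains polysiloxanes, which compete with minor lipids for charge and for fragmentation time.

Because this requires both a breach and a leachable backing, and the robot must make the breach, remove the backing. Close the vials with discs made solely of PTFE, and anticipate siloxane signals around a hundred times weaker.

Such discs can be cored by a flat tip, so use a conical needle that opens at the side (style 5). They also cannot close up again, so spike in labeled standards beforehand, chill the queue to about 4°C, and extract without delay.

The same reasoning dictates the test, which matters because the benefit may differ between instruments and suppliers. Give algae-free vials the complete piercing and mixing sequence with each closure, and compare the series at 74.019 Da intervals. Then check evaporation by weighing, and measure recovery from the algal material.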